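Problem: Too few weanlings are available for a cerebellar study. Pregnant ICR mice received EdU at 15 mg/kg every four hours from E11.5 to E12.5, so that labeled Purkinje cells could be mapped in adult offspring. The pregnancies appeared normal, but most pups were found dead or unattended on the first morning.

Suspect the injection schedule. Dosing this often minimizes missed S phases, but at this stage it can lose almost every pup, even though it is workable a day earlier. Switch to four injections of 15 mg/kg, six hours apart. Follow pilot litters through nursing, because survival is not guaranteed, and inject less often if losses persist. Smaller doses every four hours are an untested fix, since handling stress may contribute. Once pups survive, measure the labeled share of Purkinje cells against a single-injection control to see what coverage you achieved.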